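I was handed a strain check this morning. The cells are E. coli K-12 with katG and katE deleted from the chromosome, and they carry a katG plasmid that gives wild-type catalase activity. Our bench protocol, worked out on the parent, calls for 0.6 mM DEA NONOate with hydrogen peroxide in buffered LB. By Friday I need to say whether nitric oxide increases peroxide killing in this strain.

I'll run the protocol at its existing doses, with untreated, donor-only, peroxide-only and combined tubes. Would I need less donor? I would if the cells lacked catalase, since protection from plentiful NO could then hide the sensitization caused by blocking respiration. But the plasmid restores normal activity, so the target that makes 0.6 mM effective is present. I'll multiply the two single-agent surviving fractions and compare that product with the fraction surviving both. If the combination is reliably lower across replicates, I'll report that NO sensitizes the strain.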